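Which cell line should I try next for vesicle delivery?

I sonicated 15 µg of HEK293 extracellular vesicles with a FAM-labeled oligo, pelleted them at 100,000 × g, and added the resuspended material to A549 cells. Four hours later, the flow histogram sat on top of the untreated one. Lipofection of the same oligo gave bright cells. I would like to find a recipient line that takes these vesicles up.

Keep your cells for now and drop the spin. Re-pelleting just 15 µg can remove nearly all vesicle-associated oligo, so your cells may have received almost nothing. Load again in culture-compatible buffer and put the entire mixture on them. Give control wells identical buffer and total oligo without vesicles; 1 nmol in 250 µL makes each 4 µM. After four hours, wash the cells and subtract control fluorescence from vesicle-well fluorescence. Restore the spin only if a parallel prep, captured on latex beads before and afterward, shows that the signal survives.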